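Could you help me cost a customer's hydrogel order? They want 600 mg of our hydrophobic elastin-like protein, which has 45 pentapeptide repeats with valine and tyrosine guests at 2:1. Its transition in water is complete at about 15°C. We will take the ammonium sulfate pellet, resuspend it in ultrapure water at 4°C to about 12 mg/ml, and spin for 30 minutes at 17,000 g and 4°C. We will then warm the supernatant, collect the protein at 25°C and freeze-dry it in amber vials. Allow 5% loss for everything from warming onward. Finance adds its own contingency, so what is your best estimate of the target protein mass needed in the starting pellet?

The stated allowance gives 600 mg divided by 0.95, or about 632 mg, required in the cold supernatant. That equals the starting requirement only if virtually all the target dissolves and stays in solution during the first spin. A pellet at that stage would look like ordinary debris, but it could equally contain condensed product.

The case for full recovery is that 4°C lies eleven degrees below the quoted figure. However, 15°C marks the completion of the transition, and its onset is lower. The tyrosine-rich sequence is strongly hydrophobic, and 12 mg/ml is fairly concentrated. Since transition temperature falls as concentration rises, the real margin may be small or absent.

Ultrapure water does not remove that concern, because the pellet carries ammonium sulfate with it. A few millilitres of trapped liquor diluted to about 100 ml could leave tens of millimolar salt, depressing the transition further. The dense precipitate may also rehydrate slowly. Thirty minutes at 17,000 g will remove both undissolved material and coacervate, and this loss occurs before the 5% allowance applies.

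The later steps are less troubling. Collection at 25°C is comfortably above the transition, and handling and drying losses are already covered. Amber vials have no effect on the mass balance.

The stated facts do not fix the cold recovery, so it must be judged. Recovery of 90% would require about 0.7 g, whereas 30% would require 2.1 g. What if only the leading edge of the transition reaches down to 4°C? That is the natural reading of a process that ends eleven degrees higher. Some chains would form aggregates that the spin gradually collects, while most would remain in solution. Recovery should then lie above one half, though short of complete.

Where it falls in that interval could only be learned by trying it. The experimental evidence on such proteins, which rests on few examples, puts the loss at around a third for a 30-minute cold spin at this concentration, with the loss growing as the spin lengthens. A millilitre of the suspension, spun as planned and run on a gel as pellet and supernatant, would test this cheaply. Dividing 632 mg by two-thirds gives about 950 mg.

Cost the order on about 0.95 g of target protein in the starting pellet, before finance's contingency. This budgets for the risk that roughly a third leaves with the cold pellet, followed by the stated 5%. Confirm the split with the small trial spin, since it can vary between preparations.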